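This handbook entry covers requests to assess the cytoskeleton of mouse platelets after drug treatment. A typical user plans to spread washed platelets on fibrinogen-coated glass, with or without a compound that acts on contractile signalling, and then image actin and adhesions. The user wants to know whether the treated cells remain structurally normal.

Do not sign off on shape alone. In human platelets on fibrinogen, mild blebbistatin treatment loosens actin bundles and vinculin clusters and dims myosin clusters while confocal morphology stays normal. For mouse platelets and other compounds this is unsettled, so measure packing directly.

1. Split each preparation among vehicle, compound and 3 μM blebbistatin. The last tests whether the assay responds in this species.
2. Fix in 3% paraformaldehyde for 15 minutes, permeabilize and stain together, because the readouts depend on labelling.
3. Image actin and myosin IIA by τSTED with 20 nm pixels. Divide summed cross-bundle actin intensity by width, and take median myosin cluster intensity. These capture content that outlines miss.
4. Image vinculin by STORM. Start DBSCAN within adhesions at 17 nm and 15 points, recording cluster area and density, since adhesion length misses internal loosening.
5. Look for lower actin per width with blebbistatin than with vehicle. Without that drop, report the assay as inconclusive.
6. When the drop is present, report the compound group as structurally normal only if all three readouts match vehicle.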